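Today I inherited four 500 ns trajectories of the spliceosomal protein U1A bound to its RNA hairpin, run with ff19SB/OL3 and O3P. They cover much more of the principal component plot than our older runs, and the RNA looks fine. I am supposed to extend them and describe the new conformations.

That spread could be damage. This polarizable water can disorganize an ff19SB protein while its RNA looks normal. Before claiming better sampling, I will calculate protein RMSD alone, see whether loops and termini dominate the loadings, and watch those regions for unraveling. Compact complexes may survive, so I have to look.

For production I will switch to fixed-charge OPC, alongside ff14SB/OL3 in SPC/E. OPC may also lose contacts after 500 ns, so I will follow the interface and RNA fold throughout both sets.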